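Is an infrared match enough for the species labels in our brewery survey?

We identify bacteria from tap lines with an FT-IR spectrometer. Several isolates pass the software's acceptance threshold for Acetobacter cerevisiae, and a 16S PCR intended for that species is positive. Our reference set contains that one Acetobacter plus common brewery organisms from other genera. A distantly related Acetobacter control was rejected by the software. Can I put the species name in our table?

Best answer: Write "Acetobacter sp." for now. A close sister species missing from your references can give a similar enough spectrum to pass, even while a distant relative fails. It may share the primer sites too, so the PCR does not settle matters. Name the species once a housekeeping gene tree places your isolate within its cluster, or average nucleotide identity to the type strain clears 95–96%. Results vary between labs, so check your instrument with sequence-confirmed strains of the nearest relative before trusting its species calls.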